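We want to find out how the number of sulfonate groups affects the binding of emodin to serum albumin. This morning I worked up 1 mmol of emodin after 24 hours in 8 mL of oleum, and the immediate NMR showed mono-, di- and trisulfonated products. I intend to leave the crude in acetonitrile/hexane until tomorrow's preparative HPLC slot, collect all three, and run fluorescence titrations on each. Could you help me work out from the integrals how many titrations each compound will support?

A schedule drawn from those integrals would count on two compounds that will be gone tomorrow, and would underestimate the third. Out of oleum, emodin's extra sulfonic acid groups come off again. In acetonitrile/hexane at room temperature this takes about three hours and leaves essentially one monosulfonic acid. Even the disulfonated material goes completely, so there will be no resistant isomer to collect.

Use this batch for the mono compound.

1. Log the interval between the quench and your first spectrum, and take another now with an internal standard.
2. Stir the entire crude in acetonitrile/hexane at room temperature today. Do not neutralize or rigorously dry it, as traces of acid and water probably assist the change, although their separate roles are untested.
3. After one hour and three hours, analyze each layer and any precipitate. Divide each species' resolved integral by its proton count, then by the sum of those quotients, to get its mole fraction. The standard should show real growth of the monosulfonic acid. Look also for free emodin, which signals excessive loss.
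4. Once the higher acids have disappeared, chromatograph on silica in 10:1 ethyl acetate/ethanol. Plan provisionally on about three quarters of the theoretical amount.
5. Look for three aromatic protons and [M−H]⁻ at m/z 349.00. Assign the position by two-dimensional NMR, because your interpretation of binding will depend on it.
6. Divide the isolated moles by the moles consumed per titration to get your number of runs.

The higher acids need a fresh batch, separated immediately without letting the acidic crude stand. Prompt neutralization may slow their decay, but you will have to verify that. Check each in your assay buffer before and after titration. Otherwise, similar binding constants might simply mean that all three cuvettes contained the same compound.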